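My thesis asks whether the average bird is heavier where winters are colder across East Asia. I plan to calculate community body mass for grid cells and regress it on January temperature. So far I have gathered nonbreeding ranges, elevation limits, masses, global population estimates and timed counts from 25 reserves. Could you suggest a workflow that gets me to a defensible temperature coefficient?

Let every species in a cell count equally when you build your response variable. Dividing global populations by range areas seems closer to describing the average bird, but it can give locally scarce species enormous influence, and your coefficient would inherit those errors. Omitting abundance adds little bias provided that commonness and mass are nearly unrelated.

1. Trim nonbreeding ranges by elevation and grid them in equal-area cells, retaining species without population estimates.
2. Sum log masses in each cell and divide by species number.
3. Within each reserve, check whether log abundance correlates strongly with log mass.
4. Set aside widely spaced reserves and calculate Σnt/Σn, with n as birds per hour and t as log mass. Regress your cell values on these, noting R² and slope. Change weights only if that improves validation for the same species.
5. Fit the temperature model, allowing for spatial autocorrelation.

These maps can lose half or more of a gradient, so your coefficient may understate the effect. The evidence is mostly North American, so also fit temperature directly to your reserve means as a check.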